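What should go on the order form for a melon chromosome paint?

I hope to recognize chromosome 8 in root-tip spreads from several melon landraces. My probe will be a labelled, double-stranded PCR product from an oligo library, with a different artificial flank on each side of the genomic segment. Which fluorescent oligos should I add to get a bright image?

Order four secondaries, both flanks and both reverse complements, each labelled at both ends. On cucumber mitotic chromosomes, four paint more brightly than one per flank, despite some annealing in solution, and about as well as single-stranded probes with two. Melon is untested, so take this as your starting point. Leave your product double-stranded and premix the four at 10 μM. Add 1 μL of that and 1 μL of probe to your hybridization mix, denature together, and hybridize overnight at 37 °C.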